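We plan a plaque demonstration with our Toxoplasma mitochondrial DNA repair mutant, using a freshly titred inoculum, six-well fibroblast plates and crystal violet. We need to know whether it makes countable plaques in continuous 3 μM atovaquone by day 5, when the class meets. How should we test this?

A weak inoculum would be the obvious worry, but you will have titred it. An impaired line scored on a fixed date does raise another possibility, that slowness gets mistaken for inability. Some mutant mouse uteri similarly seem unresponsive to an implantation signal only because they become receptive late.

Repair-deficient Toxoplasma can indeed survive atovaquone unseen at days 5–7 and plaque around day 12. That misleads anyone asking about survival. Your question, however, is about day 5 itself, and later plaques cannot change the answer.

Use the ordinary schedule. Add about 500 tachyzoites per well, allow 4–5 hours for invasion, then apply drug or solvent and leave it on. Fix and stain on day 5, and report whether countable plaques had formed by then.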